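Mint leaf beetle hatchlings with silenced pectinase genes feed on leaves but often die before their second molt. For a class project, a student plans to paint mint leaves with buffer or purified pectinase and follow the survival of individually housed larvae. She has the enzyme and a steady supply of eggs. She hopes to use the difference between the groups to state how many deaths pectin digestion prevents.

1. What would her quick estimate get wrong?

It could exaggerate the role of digestion, because the enzyme is also food. Larvae unable to open plant cells have so little usable protein that a tiny surface dose can improve survival without catalyzing anything.

2. Which groups would separate the two effects?

She should add boiled pectinase, verified as inactive, and an unrelated protein such as ovalbumin. Both must match the active enzyme's mass, with one wetting agent for all groups. The advantage of active over boiled enzyme measures catalysis. The advantage of ovalbumin over buffer measures the value of protein alone.

3. If she anticipates 25% survival with buffer and 75% with enzyme, how many larvae does she need?

She should provisionally put both controls at 50%. Entering neighboring survival proportions into n ≈ 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)² gives 55 per group for 80% power at two-sided α = 0.05. Assuming that boiled enzyme equals buffer would give only 12. The midpoint rests on narrow evidence, so she should try values on either side and run a pilot.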